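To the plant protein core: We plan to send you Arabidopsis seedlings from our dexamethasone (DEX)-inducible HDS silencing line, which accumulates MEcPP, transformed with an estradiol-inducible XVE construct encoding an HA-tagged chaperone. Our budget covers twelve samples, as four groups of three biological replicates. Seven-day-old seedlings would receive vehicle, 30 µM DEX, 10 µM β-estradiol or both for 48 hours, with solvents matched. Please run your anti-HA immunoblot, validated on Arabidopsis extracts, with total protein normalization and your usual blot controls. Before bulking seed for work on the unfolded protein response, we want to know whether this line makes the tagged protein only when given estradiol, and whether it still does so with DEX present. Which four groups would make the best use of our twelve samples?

Your line carries two steroid-controlled switches, so my first concern is whether DEX could turn on the wrong one. I think that unlikely, because XVE uses an estrogen receptor domain that should not respond to DEX, and its LexA operators differ from the sequences bound by the usual DEX-responsive activators. DEX will also raise MEcPP and provoke stress signaling, which could increase leaky expression or stabilize a little chaperone made without induction. Your DEX-only group tests all of these routes directly, while vehicle shows the basal leak.

Interference could also run the other way. Silencing HDS restricts plastid isoprenoid synthesis, and some DEX-responsive activators impair growth themselves, so treated seedlings might make less protein in response to estradiol. Comparing estradiol alone with both inducers will reveal that. It would not identify the cause, but you do not need the cause to decide whether the line works.

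On the blot, stress may increase endogenous chaperones, but these lack HA, and our antibody is validated on Arabidopsis extracts. With our usual controls, I see no reason to give up a group for the untransformed parent. HDS silencing may also bleach the seedlings and lower Rubisco, shifting the total protein profile. That could modestly affect the apparent induction level, but should not turn a clear band into an absent one. Matched solvents already account for any vehicle effect.

Estradiol or XVE might have their own effects on stress responses, and the tag might alter chaperone function. Those possibilities concern the later biology, however, and do not change whether tagged protein appears under each treatment. Three biological replicates should be enough to see a consistent on or off pattern, within the detection limit of the blot.

I expect a band with estradiol and with both inducers, and little or none in the other groups, although leakiness varies between lines. I am confident that your design will answer both questions. Please send vehicle, 30 µM DEX, 10 µM β-estradiol and both together, with three replicates each, as planned.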